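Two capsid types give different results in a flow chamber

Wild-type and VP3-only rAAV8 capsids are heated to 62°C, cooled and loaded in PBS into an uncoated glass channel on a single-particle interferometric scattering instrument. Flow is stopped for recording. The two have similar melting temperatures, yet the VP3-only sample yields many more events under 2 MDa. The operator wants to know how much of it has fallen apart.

Measure how often capsids leave the surface before quantifying any breakage. Fleeting contacts seem to register as small particles. Heated wild-type capsids cling to glass and lose this signal, while VP3-only capsids retain it. Flushing buffer through a clean channel cannot mimic it, and unheated references may adhere differently.

For each type, heated and untreated, plot both signs of mass. Divide negative capsid events by all capsid events, using mirrored windows. If the 0 to 2 MDa and −2 to 0 MDa counts both follow this fraction, suspect surface contacts, and do not treat their difference as fragments. Since the cause is inferred and chambers vary, confirm by sedimentation velocity at 230 and 260 nm. Finding nothing slower than capsids indicates background.

Use paired runs with and without nuclease to reveal free or tethered genomes. Count empties only above a verified full-only control's mean plus three standard deviations, and infer ejection only with empty-free input or an internal standard, because full capsids may vanish faster. Absorbance lost in a gentle spin reveals overlooked aggregates.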